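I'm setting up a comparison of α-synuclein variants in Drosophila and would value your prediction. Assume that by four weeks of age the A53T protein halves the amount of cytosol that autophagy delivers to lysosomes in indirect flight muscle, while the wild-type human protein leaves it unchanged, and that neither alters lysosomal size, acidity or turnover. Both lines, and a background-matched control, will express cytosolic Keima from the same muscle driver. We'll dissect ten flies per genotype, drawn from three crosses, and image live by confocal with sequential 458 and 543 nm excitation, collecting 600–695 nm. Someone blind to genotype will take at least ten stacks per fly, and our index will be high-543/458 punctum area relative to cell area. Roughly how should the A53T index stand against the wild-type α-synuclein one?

Keima resists lysosomal proteases, so your index measures a standing pool of delivered material, which depends on both its arrival and its removal. That would spoil the comparison if A53T changed how long the puncta persist, how large they are or whether they are acidic enough to pass your ratio threshold. You have assumed that turnover, size and acidity are all unchanged, leaving delivery as the variable that sets the amount of labelled compartment. The pool would lag behind a very recent drop in delivery, but should reasonably track a deficit that develops over weeks.

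I would therefore expect the A53T index to be roughly half the wild-type α-synuclein index, with the latter close to the background-matched control. Thresholded area is an approximate measure of cargo, so the ratio need not be exactly 0.5.

Your excitation lines distinguish neutral from acidic Keima, and live imaging preserves the pH difference. Apply the same settings and threshold throughout, and average the stacks within each fly to give ten values per genotype.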